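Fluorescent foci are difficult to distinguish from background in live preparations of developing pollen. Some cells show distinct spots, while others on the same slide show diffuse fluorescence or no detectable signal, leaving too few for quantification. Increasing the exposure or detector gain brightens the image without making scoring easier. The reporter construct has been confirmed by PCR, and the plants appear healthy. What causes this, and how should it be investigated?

The likeliest cause is a mixture of developmental stages, since promoter activity changes and wall autofluorescence rises as pollen matures. The 35S promoter is particularly weak in pollen. More gain or exposure amplifies background along with signal, and PCR confirms only that the construct is present.

First, image reporter and non-transgenic pollen at identical settings, one bud per slide, staging a sister anther with DAPI. If foci track with stage, score only a stage where the control lacks them. In Arabidopsis, tetrads and young microspores can carry one green autofluorescent dot that mimics a focus until the mid-uninucleate stage. For WOX2-driven CENH3-GFP, use late uninucleate spores, when labelling has begun and the nucleus is still decondensed. The dot and this timing may not hold everywhere, so check both in your bud series. If the control glows similarly, use a confocal with a narrow emission band or spectral unmixing. Take z-stacks at about 0.5 µm steps, because foci are easily missed in one plane.

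Preparation damage is the next suspect, especially if cells look shrunken or foci fade with time on the slide. Mount gently in about 8 to 10% sucrose with a coverslip spacer, and image within 15 minutes. Check viability with fluorescein diacetate on a separate sample.

If about half the healthy cells at one stage are dark, the plant is probably hemizygous, so use a homozygote. Diffuse signal above the control suggests excess unbound reporter and calls for a weaker line, while patchy expression in homozygotes suggests silencing, so compare independent lines.

Should live imaging remain marginal, fix the cells and use immunostaining, or FISH for a DNA target.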